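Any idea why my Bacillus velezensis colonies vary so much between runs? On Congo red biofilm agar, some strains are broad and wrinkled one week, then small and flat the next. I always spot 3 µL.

My best bet is plate moisture. Bacillus biofilms spread by drawing water out of the agar, so a small difference in drying can change their size and wrinkling considerably. In order of likelihood, I'd control these:

- Plate age and drying. Pour a measured 25 mL per 90 mm plate at 1.5% agar, leave overnight at room temperature, and dry open in the hood for a fixed time, say 20 minutes. Overdried plates tend to give compact colonies, while wet ones encourage spreading.
- Inoculum state. The same 3 µL can contain very different numbers of cells and spores. Start from a fresh streak of the freezer stock, grow to an OD600 of about 1, and match densities. Avoid serial passage, which can select smooth variants.
- Medium preparation. Glycerol and manganese promote matrix production, and manganese levels vary in complex ingredients. Stick to one lot of each, and if your base is LB, try adding 1% glycerol and 0.1 mM manganese sulfate. Keep autoclave time constant and add the dye at about 55 °C.
- Incubation. A few degrees can change morphology, so use the same shelf at 30 °C, keep plates unstacked, and photograph at 48 and 72 hours.

To tell these apart, pour one batch and dry plates for 5, 20 and 45 minutes. On each, spot two variable strains and your most consistent one, using both fresh and overnight cultures, with duplicate plates. Differences between drying times implicate moisture, while differences between cultures on the same plate implicate the inoculum. If neither matters, compare medium batches side by side and put a thermometer on the shelf.

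Should one strain remain erratic, streak it for single colonies and look for a mixture of rough and smooth types, then return to your earliest stock. If the whole set still drifts, switch to defined MSgg agar with freshly made iron solution, and compare strains against a reference included in every run.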